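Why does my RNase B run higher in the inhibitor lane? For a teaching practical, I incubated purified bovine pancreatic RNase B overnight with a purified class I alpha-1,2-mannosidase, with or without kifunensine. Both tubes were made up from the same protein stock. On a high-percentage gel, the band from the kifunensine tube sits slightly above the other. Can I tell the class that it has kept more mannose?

**Best answer:** Yes. Each retained mannose adds 162 Da, so expect a small gap.

That reading becomes risky in living cells making a protein with slow signal cleavage. After long kifunensine exposure, overexpressed EDEM1 can remain shifted even without its N-glycans. An uncleaved signal sequence, the suspected but unproven cause, would weigh about as much as the extra mannose.

Your tubes contain the same mature protein, whose signal peptide was removed before purification. Nothing is being synthesized, so that complication cannot arise. Present the shift as inhibited mannose trimming.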